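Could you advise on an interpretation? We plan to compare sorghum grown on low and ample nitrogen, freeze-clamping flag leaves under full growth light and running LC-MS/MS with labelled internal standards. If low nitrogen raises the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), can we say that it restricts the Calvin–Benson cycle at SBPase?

Most people would ask about metabolites changing during harvest, but clamping in the light covers that. I would question equating everything in a peak with one working pool. Whatever else an assay collects gets added to the target's account. Seaweed chemists meet this when they weigh a calcium precipitate as the gelling polymer alginate, although other material comes down with it.

Your SBP peak could be such a precipitate. In maize and cassava, much of it takes up no label from ¹³CO₂, probably because it is inactive SBP or a compound that looks identical. Internal standards correct neither. For sorghum this is only a suspicion, but it would inflate your ratio, and a larger inert share under low nitrogen would imitate restriction.

So establish what fraction labels in both treatments. Feed ¹³CO₂ under growth conditions, sampling over an hour. If SBP labels like the other intermediates, use its total. If it stalls while S7P labels strongly, scale each by its labelled fraction and report both ratios. Until then, claim only what holds with SBP omitted.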